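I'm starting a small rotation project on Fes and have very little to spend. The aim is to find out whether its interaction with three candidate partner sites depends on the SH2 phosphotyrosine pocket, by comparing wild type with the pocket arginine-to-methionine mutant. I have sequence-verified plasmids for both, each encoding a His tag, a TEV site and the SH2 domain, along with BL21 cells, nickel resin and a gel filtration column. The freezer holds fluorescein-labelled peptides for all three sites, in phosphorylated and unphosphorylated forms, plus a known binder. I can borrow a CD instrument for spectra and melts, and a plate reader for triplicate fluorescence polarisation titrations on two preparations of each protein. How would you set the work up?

The main way this comparison could mislead is if the mutant lost binding because it was poorly folded. Replacing a partly buried arginine could affect stability, but your CD spectra and melts will show whether it is folded at assay temperature, and gel filtration will expose aggregation. A somewhat lower melting point would not matter provided unfolding begins well above that temperature. Two preparations of each protein also make a bad batch an unlikely explanation.

Fluorescein can stick to proteins, and concentrated protein can raise polarisation nonspecifically, but either effect should also appear with your unphosphorylated peptides. The isolated domain may bind more weakly than it does beside the kinase domain, so some curves might not saturate. That would limit you to bounds on affinity, while the known binder would distinguish a weak candidate from inactive protein. I doubt the His tag will interfere, and since both proteins carry it, I see no reason to buy TEV protease.

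Go ahead with what you have. Express both proteins side by side, inducing overnight at about 18 °C, purify by nickel and gel filtration into the same buffer, and run the CD. Titrate the known binder first, then the three peptide pairs, holding peptide near 10 to 20 nM and diluting protein twofold from about 100 µM, or as high as it stays soluble. Fit each preparation separately, treating the triplicates as technical repeats. If wild type prefers the phosphorylated peptide and the folded mutant loses that binding, you can conclude that the domain recognises that site through its phosphotyrosine pocket.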